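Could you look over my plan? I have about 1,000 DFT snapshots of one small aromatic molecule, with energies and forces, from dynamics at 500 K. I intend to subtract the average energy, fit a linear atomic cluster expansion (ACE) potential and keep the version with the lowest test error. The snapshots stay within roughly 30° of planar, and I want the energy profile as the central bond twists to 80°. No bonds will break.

Your last 50° lie outside the data, where test error says little. Subtracting the average scores slightly better on held-out snapshots, but in azobenzene it makes ACE predict an unphysical energy drop beyond the sampled twist, with every bond intact. Referencing to isolated atoms keeps that curve sensible much further, for reasons that remain unsettled. The benefit is known for that torsion and ethanol's O–H stretch, so for your molecule it is the place to start.

1. Compute each element's isolated-atom energy E0(Z) with your snapshots' DFT settings.
2. Fix the one-body terms to those values. Fit forces together with the target E_total − Σ_Z N_Z E0(Z), where N_Z counts atoms of element Z. Don't center this target, as that would undo the choice.
3. Regularize slightly more strongly than the setting with the lowest force error.
4. Compare with about ten DFT points out to 80°. If the curve fails, add training data there and check a fresh scan.

Once it passes, use this fit for the profile's shape and accept its slightly higher test error.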